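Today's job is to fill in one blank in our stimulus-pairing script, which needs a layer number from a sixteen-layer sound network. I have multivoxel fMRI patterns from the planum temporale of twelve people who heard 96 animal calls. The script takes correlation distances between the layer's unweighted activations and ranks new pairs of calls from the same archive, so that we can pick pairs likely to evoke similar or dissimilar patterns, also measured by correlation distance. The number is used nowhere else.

Most people would start by picking the layer whose pairwise distances best track the region's, which is plain representational similarity analysis. Is there any reason for me to do more?

There would be if I meant to say which network stage the planum temporale corresponds to. That kind of assignment can hold steady across listeners and still move under regression, which is free to downweight features the brain does not share. I would then need both metrics, along with each one's reliability.

But this script uses unweighted distances to rank brain distances, and the number goes no further. Rank agreement between those distances is exactly the performance we need. A layer that did well only after reweighting would be no help, because the script never reweights anything. I'll go ahead with the usual analysis.

First, I'll average activations over time just as the script does. For each layer, I'll take one minus the Pearson correlation between the patterns for every pair of calls, and do likewise with each person's voxel patterns.

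Next, I'll split the calls into selection and test sets. I must split by call, since splitting by pair would put the same recording on both sides. On the selection set, I'll compute the Spearman correlation between each layer's distances and each person's, average over people, and take the highest.

Then I'll score that layer on pairs made entirely of test calls. For a ceiling, I'll correlate each person's test distances with the average of the other eleven. Repeating the split and bootstrapping over people will show how stable the choice and its score are. A near tie just means that either layer will do.

Provided the held-out agreement is useful, I'll select once more using all 96 calls and enter the number, with a comment saying how it was chosen.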